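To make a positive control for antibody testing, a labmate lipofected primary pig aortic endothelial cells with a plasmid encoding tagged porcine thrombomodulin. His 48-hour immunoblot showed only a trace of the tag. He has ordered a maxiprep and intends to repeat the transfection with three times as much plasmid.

Adding plasmid is the usual remedy, but it supplies more of the DNA that probably triggers these cells' innate defenses and suppresses expression. He should use only 2.5 µg per million cells and add the TBK1/IKKε inhibitor MRT67307 at 5 µM, in complete medium, just before the complexes. He must **replenish it after rinsing at 4 hours**, then remove it at 24 hours and lyse at 48. Human aortic cells gain roughly four- to fivefold. Pig cells may differ, so he should compare 0–5 µM on a blot.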